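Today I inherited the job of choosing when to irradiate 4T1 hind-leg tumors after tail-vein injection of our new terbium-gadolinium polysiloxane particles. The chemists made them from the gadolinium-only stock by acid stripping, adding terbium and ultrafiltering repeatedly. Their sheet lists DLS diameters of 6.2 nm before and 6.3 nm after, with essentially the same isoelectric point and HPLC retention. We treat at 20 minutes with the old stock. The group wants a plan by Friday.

Twenty minutes is tempting, but do I know that these leave the blood equally fast? Nothing on the sheet measures that. They lie where renal filtration becomes very sensitive to size, and all that washing may have removed the small end of the distribution. With its sixth-power weighting, DLS could hide a real change of a nanometer or two. The evidence for this explanation is slight, so I should test it without assuming a longer wait is right.

I will request back-to-back Taylor dispersion runs on both stocks, with ICP-MS following the metals. A multi-Gaussian fit will separate intact particles from fragments. From each mean elution time t and temporal variance σ², plus capillary radius r, I get D = r²t/(24σ²). Dividing thermal energy kT by 3πηD, with η the viscosity, gives diameter.

Even identical answers leave me needing mice, and that is where most of my effort belongs. Both stocks go into 4T1-bearing animals at the full treatment dose, with collection at 20 minutes, 1, 4 and 24 hours and 7 days. Three per stock per time makes thirty as a minimum. I want terbium and gadolinium in blood, tumor, kidney, liver and spleen, plus the leg muscle, skin and bone inside the field.

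My rule will be to irradiate once blood and leg tissues have come down, provided the tumor still holds plenty. An early tumor peak with loaded blood could mean sensitizing the whole leg. If blood is high at 4 hours and clear at 24, I will sample in between.

I also need tissue terbium-to-gadolinium ratios against the syringe ratio, although agreement would only support stability. More liver uptake would trigger enzyme tests and histology. If the stocks end up with different schedules, we need same-interval groups before claiming anything for terbium.

Friday's plan will list the interval as pending.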